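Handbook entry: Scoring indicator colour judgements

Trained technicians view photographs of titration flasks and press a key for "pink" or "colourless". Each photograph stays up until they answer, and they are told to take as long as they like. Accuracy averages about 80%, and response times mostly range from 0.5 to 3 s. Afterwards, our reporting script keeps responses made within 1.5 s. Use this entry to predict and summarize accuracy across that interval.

1. Confirm that judging was self-paced. A learned deadline, even unpenalized, can make people accept progressively weaker evidence, bringing accuracy near chance. Our cutoff is applied afterwards, so it cannot affect behaviour.
2. Fit the usual fixed-bound diffusion model with drift variability to all responses, then truncate its predictions at 1.5 s, because that mirrors the script. Accuracy can remain well above chance there.
3. Report binned accuracy and the fraction excluded, and check both against the model, because findings on evidence requirements differ among labs.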